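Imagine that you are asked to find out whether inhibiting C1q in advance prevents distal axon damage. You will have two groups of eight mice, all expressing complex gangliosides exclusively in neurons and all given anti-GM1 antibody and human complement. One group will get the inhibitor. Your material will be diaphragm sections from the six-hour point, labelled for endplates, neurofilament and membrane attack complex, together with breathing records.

Question 1. Would equal neurofilament signal in the two groups show that the inhibitor had failed?

No. Injured terminals in this model commonly fragment while remaining stained at six hours, so signal software can miss real protection. Unchanged signal despite complement deposition and impaired breathing is a cue to examine shape.

Question 2. How should you assess the terminals?

Set the rules before comparing treatments, choose endplates by bungarotoxin alone, and score blind. At least 100 per mouse is a reasonable working number. A terminal with distinct, continuous branches is normal. A fragmented one is abnormal, no matter how bright, and so is one with no staining.

Question 3. Suppose one mouse had 45 continuous, 65 fragmented and 10 unstained terminals. What would enter the analysis?

Its value would be 100 × 45 ÷ 120, or 37.5% normal. The mouse is the replicate, so each group supplies eight values. Confirm similar antibody exposure, measure membrane attack complex by intensity, consider the breathing records, and judge axon protection by comparing the per-mouse percentages.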